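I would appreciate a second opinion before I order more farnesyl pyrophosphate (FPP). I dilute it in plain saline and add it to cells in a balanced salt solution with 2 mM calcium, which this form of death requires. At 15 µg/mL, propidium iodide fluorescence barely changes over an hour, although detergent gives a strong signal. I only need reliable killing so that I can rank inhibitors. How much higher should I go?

Your present dose may be enough if you change the order of addition. The saline keeps FPP away from calcium only until it enters the well, where it can precipitate. Under those conditions, expect to need several times more lipid.

First, examine your current wells under a microscope for deposits. Then wash fresh cells twice with calcium-free PBS and move them into 0.9% NaCl containing propidium iodide. Allow inhibitors 20–30 minutes and measure starting fluorescence. Add FPP, mix, and hold every well for 10 minutes without calcium. Start the reaction with CaCl₂ to 2 mM, mix again, and record for a full hour, dividing by the starting values.

Try 6, 9, 12, 18 and 30 µg/mL, with lipid-only and calcium-only controls. Include a calcium-first series in saline too, because the benefit of order has not been separated from that of changing buffer. Rank inhibitors at the lowest consistent dose, rule out calcium chelation, and avoid quoting that dose as FPP's potency in tissue.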